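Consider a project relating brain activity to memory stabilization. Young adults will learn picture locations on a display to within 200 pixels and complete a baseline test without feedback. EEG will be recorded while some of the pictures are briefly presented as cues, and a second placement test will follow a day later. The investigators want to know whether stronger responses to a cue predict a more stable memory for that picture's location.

The customary outcome for this regression is delayed error minus baseline error, but it gives an answer that circles the target the same score as one that stays put. Staying near an inaccurate answer is common: about three quarters of delayed placements are closer to the baseline response than to the target.

Exclude wild baseline guesses and calculate drift, the straight-line distance between each picture's baseline and delayed placements. Whether drift yields a stronger association is an open question, but it measures the stability being asked about. Regress drift on the EEG response, accounting for participant and baseline error, and report the same model for accuracy.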